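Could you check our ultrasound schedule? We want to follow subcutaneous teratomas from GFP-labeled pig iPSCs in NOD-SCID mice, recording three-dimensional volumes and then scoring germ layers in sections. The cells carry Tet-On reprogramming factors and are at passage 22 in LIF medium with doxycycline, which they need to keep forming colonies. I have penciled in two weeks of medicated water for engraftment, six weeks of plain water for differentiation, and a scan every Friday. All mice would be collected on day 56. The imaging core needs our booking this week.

Your cells still need doxycycline at passage 22, so their grafts may need it too, even once established. Stopping on day 14 could leave a tiny nodule to regress for six weeks. Finding nothing on day 56 would then tell you little about its ability to differentiate. Book a long growth period on the drug and about one week off it, with a separate collection date for each mouse.

1. Maintain 2 µg/mL doxycycline in culture until you collect the cells. Inject 1.5 million subcutaneously, which can work without matrix. Use at least six mice per group, as perhaps half will develop tumors.
2. Supply 2 mg/mL doxycycline in the water from injection onward. Follow an untreated group for the same total time.
3. Scan during growth, expecting little for two to four weeks. Continue induction until a tumor approaches 10 mm, within your humane limits. Allow about seven weeks. For a sphere, V = πd³/6, so the target is roughly 520 mm³.
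4. Move that mouse to plain water and measure daily, using calipers throughout if the scanner is unavailable. Friday scans would be too far apart, because the diameter can halve in a week.
5. Collect seven days after the switch. As a precaution, collect earlier if the diameter halves or reaches 5 mm. In your readout, that means one eighth of the volume at withdrawal, or about 65 mm³.
6. Examine histology and stain for βIII-tubulin, smooth muscle actin and SOX17. Count only staining that overlaps with GFP, since the mass also contains mouse cells.

All three germ layers can be detectable this early. Finding them shows differentiation after transgene-supported growth, without establishing complete reprogramming. The timings come from a single karyotypically abnormal line, so check them against your own curves. If you want more mature tissue, pilot longer withdrawal in extra mice.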